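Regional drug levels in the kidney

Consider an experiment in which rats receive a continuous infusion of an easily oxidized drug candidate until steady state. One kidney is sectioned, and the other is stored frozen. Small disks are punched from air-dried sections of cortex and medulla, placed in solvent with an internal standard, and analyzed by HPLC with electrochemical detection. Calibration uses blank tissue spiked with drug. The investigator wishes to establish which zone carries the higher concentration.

A direct comparison of the disks assumes that both zones yield the same fraction of their drug. The calibration does not test this assumption, since spiked drug bypasses cutting and drying and need not bind as dosed drug does. Unequal yields can create, conceal, or invert a gradient.

Each zone therefore requires a reference from the same animal. Divide the stored kidney by hand into cortex and medulla, and assay conventional homogenates of each. Limit warming, and examine stability in both matrices under the conditions used for the disks.

For each zone, compute relative recovery across rats as f = exp(mean of ln(disk concentration / homogenate concentration)). Obtain its confidence interval on the logarithmic scale. Divide disk values by their own zone's f before comparing them, retain the uncertainty of both factors, and identify the results as scaled.

Equal factors preserve the original ratio, although absolute levels may still be low. Where no homogenates or equivalent recovery evidence exist, the disks demonstrate the drug's presence but cannot settle which zone holds more.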